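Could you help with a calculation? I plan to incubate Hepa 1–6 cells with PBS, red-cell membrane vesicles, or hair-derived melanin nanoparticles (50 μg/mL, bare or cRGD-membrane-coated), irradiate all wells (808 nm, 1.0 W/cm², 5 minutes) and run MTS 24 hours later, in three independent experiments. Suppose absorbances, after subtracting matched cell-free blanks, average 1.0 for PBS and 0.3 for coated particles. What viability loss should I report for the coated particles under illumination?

Your matched cell-free blanks account for background from the medium, reagent and melanin, so the corrected absorbances can be compared directly. Relative viability is 0.3 ÷ 1.0 = 0.30, and the loss is (1 − 0.30) × 100 = 70%.

Could heating by the laser alone account for some of that? Water and unpigmented cells absorb weakly at 808 nm, so five minutes at 1.0 W/cm² should warm particle-free wells by roughly a few degrees at most, too little and too briefly to cause appreciable killing. More decisively, your PBS wells receive the same irradiation. Any effect of the laser by itself is already included in the reference value of 1.0, and the drop to 0.3 is the additional effect of having the coated particles present.

Normalize each experiment to its own irradiated PBS wells, then give the mean and standard deviation across the three experiments. With these numbers, report a 70% loss of viability by MTS at 24 hours for illuminated coated particles at 50 μg/mL, relative to irradiated PBS controls.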